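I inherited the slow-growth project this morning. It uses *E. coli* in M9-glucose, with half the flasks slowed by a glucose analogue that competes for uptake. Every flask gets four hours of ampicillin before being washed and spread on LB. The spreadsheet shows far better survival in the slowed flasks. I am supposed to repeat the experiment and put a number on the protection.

Before trusting that gap, I need to know whether survivors from both arms form colonies equally well. Cells with damaged walls can recover in M9 yet die on LB agar. If the fast arm reads fiftyfold low and the slow arm reads true, my answer will be fifty times too large.

So I'll count by most probable number (MPN). I'll wash out the drug, restore the volume, and run six tenfold series per sample, 50 µL into 450 µL, out to sterile wells. Each arm must recover in its own medium, which means keeping the analogue for the slowed cells.

The wells need protection from evaporation and time for lag plus about 28 doublings, so I'll book a week in the incubator. Once no more turn cloudy, I'll convert the positives to MPN and divide by the same kind of count taken before treatment.

I can't assume the bias's size, since the evidence covers few strains. I'll plate every suspension too. If the MPN-to-colony ratio differs between arms, I'll report the liquid result.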